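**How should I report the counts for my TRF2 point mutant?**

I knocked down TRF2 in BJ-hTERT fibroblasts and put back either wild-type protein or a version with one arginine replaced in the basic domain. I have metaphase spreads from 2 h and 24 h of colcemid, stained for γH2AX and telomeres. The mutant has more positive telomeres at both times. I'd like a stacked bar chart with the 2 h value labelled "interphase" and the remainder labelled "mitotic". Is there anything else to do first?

**Best answer**

Hold off on those labels until you have counted interphase nuclei. They assume that telomeres need about four hours of arrest to lose protection, but one substitution in TRF2 can apparently shorten that wait. Your entire 2 h excess could be mitotic.

Fix untreated cells alongside both colcemid harvests (100 ng/mL), including control and knockdown-plus-vector lines. In each of three replicates, score 45 nuclei, 15 spreads at 2 h and 30 spreads at 24 h per line. Check that knockdown raises nuclear foci and wild-type rescue suppresses them, or a negative result will tell you nothing.

Next, calculate the mutant mean minus the wild-type rescue mean for each assay and replicate. Don't subtract nuclei from spreads, since they differ in detection and in resolving sister telomeres.

If the nuclei show an excess, your early foci may be at least partly inherited. If they show none, the raised 2 h count indicates accelerated mitotic deprotection, and the top of your stacked bar would represent only later accumulation. I would plot the three excesses side by side.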